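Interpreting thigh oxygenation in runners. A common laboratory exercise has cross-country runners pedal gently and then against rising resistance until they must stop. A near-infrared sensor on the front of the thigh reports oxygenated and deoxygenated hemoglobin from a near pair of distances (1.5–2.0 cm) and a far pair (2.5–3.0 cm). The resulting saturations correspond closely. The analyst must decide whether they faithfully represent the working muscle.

Close correspondence shows only that choosing between these distances matters little. Thin absorbers largely drop out of a slope measurement, whereas adipose tissue contributes to both pairs. Because it desaturates less than muscle, a layer only millimetres deep can reduce both responses by similar amounts.

The principal test therefore compares people. Record adipose thickness beneath the sensor for every runner. For each pair, sum the two hemoglobin forms to obtain HbT, express the oxygenated form as a percentage of that sum, and find its decrease from gentle pedaling to exhaustion. Plot and regress this decrease on thickness, quoting the coefficient and its confidence interval. A negative coefficient that sex and fitness do not explain indicates probable attenuation, and comparisons between runners should then allow for thickness. A narrow thickness range can conceal the relationship.

As a supporting test, compute 100 × (HbT_far − HbT_near)/HbT_near. Values above zero suggest layering, since fat is poorer in hemoglobin.

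The evidence for this approach is sparse and correlational. It provides no correction factor, and other muscles or spacings need checking separately.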